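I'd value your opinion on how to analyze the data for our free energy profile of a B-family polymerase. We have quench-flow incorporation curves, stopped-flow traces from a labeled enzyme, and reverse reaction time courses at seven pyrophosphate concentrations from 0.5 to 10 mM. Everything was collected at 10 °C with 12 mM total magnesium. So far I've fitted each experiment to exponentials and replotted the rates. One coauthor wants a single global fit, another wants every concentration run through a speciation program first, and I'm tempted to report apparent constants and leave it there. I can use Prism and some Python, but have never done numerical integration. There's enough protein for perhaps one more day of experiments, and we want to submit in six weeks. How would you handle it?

I'd do the global fit, with speciation as a check. A free energy profile needs individual rate constants, and the rates from exponential fits generally combine several steps. Your existing fits will provide good starting values.

Speciation should take an afternoon. With 12 mM total magnesium, 10 mM PPi leaves at most a few millimolar free, so your series changes two things at once. Calculate free Mg and MgPPi at your pH and ionic strength, using constants corrected to 10 °C where available. Don't scale rates by calculated metal occupancy, though, because slower chemistry changes little if another step, such as nucleotide release, limits the reverse reaction. That may not hold for your enzyme, so check whether the top rates stay on the hyperbola.

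Above roughly 5 mM, PPi also precipitates with Mg, but takes around 30 s, so those curves may be fine if the two met only at the start and the reaction finished first. Time the clouding in your buffer at 10 °C without enzyme, and exclude later points.

For the fit, I'd use KinTek Explorer, which handles the integration and lets you type in a mechanism. Python with SciPy is a free alternative, but will take more of your six weeks. Start with the simplest scheme the data require, probably nucleotide binding, a conformational change, chemistry, PPi release and translocation. Only pretranslocated complexes bind PPi productively, so omitting translocation makes binding look weaker. Fit the raw traces with fluorescence scaling factors, weight them so that the dense stopped-flow data don't swamp the quench points, and fix binding steps as rapid equilibria where their rates are unresolved. Check that the labeled enzyme behaves like the unlabeled one before sharing constants. Then use confidence contours, since standard errors can make poorly determined constants look precise.

Save the protein until a preliminary fit shows what is missing. My default would be to repeat low, middle and high PPi at your original and a higher Mg concentration, adding Mg last. Include long time points where solutions stay clear, since the endpoints help fix the equilibrium constant. If extra Mg changes the early rates, restrict the fit to conditions with comparable free Mg.

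Allow two weeks for fitting, one for the experiment and refit, and three for writing. If some steps remain undetermined, draw those barriers as limits and state the concentrations assumed for the profile. Apparent constants are a respectable fallback if the fit won't settle, but you would then need to drop the claim of a complete profile.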